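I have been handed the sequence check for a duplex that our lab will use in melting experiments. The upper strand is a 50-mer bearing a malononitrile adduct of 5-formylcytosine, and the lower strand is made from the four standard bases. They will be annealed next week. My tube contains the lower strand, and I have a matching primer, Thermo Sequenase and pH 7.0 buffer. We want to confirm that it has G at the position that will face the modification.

Anyone would start with four routine dideoxy reactions, and I see no reason to do otherwise.

The mention of malononitrile did make me check which molecule gets copied. With that adduct in the template, this polymerase inserts A or G opposite it at pH 7.0 and tends to stall following A. That is when I would cut dATP to 37.5 µM and bring dGTP up to 150 µM. My template, however, is the lower strand on its own. The enzyme will meet only standard bases, so skewing the pool would gain me nothing.

I'll anneal the primer, divide the sample among our normal termination mixes, and run the products on a denaturing gel. I should make sure that the position of interest lies far enough beyond the primer to be resolved.

The ladder reports the newly made strand, so a template G will appear as a band in the ddCTP lane. If I see that band at the expected length and the flanking sequence agrees, I'll pass the strand for annealing.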